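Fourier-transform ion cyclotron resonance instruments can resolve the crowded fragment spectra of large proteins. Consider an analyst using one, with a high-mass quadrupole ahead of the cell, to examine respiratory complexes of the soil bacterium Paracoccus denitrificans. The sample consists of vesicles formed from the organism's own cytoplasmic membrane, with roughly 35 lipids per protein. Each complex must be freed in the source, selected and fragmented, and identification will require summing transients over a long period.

Two demands govern the spray solution. It must supply enough charge to free the complexes, and it must keep flowing until averaging is complete. Synthetic-liposome recipes meet the first with strong superchargers, because each protein may be surrounded by 1,000 lipids. They were not designed for crowded natural membranes, which have far less lipid to disperse and readily clump.

Ordinary glycerol, usually discarded during desalting, addresses both demands as a mild supercharger and a membrane stabilizer. After washing the vesicles on a 100 kDa filter, prepare them at about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol. Load an uncoated 4–5 μm emitter, minimize collision-cell energy and increase source activation until intact complexes emerge. Source voltages must be tuned locally, as they do not transfer between instrument designs.

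This concentration is provisional and has little testing behind it. Verify it against a glycerol-free portion under unchanged conditions, looking for additional resolved complexes and a steady ion current through the final transient.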